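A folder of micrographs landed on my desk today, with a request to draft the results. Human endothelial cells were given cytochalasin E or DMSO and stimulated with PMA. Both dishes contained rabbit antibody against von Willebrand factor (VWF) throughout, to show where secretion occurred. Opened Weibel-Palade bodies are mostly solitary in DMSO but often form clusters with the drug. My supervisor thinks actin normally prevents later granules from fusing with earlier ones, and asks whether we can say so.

My first thought is that granules stay open longer without actin and so collect more partners. But persistence is not enough. With cytochalasin alone, fused granules can last more than five minutes while neighbouring sites stay separate.

What else did these cells experience? They secreted into antibody, which traps VWF. Antibody does little alone, so our DMSO dish would look normal regardless. Combined with a drug that slows release, it can take cumulative fusion from about a tenth of events to about half. The likely reason is that stuck cargo stalls clathrin-mediated retrieval and leaves fusion machinery on the granule. We are missing the dish that matters, which is drug without antibody.

Here is what I need to do.

1. I will run DMSO and cytochalasin, each with and without antibody during PMA.
2. I will fix them all, then label external VWF with antibody and 10 nm gold, without permeabilising.
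3. From serial sections I will get the fraction of fused granules clearly touching another. Drug minus DMSO without antibody is the drug's effect. The same difference with antibody, less that effect, is the interaction.
4. I will count coated buds attached to each fused granule in any section, ignoring uncoated tubules. An excess could mean delayed scission.
5. I will block retrieval with 25 µM Dynasore 15 minutes beforehand, and separately by depleting AP-2, checking that transferrin uptake stops. I expect more cumulative fusion, and will use fractions because depletion adds granules.
6. I will check fusion order by filming fluorescent VWF without antibody, expecting an undercount because empty granules vanish.

If the clusters need antibody, I will write that obstructed release promotes them. If they survive without it, the drug might still impair release or retrieval. Either way, contact only suggests fusion, and nobody has directly shown the leftover machinery.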